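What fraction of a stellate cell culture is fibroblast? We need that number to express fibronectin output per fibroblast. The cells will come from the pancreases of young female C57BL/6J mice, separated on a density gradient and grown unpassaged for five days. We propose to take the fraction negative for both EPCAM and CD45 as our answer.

Start with what reaches the dish. These preparations contain fibroblasts (F), mesothelial cells from the pancreatic surface (M), and any epithelial (E) or immune (I) carry-over. Mesothelium generally lacks EPCAM and CD45, so, in fractions, your check gives:

1 − E − I ≈ F + M

You therefore overestimate F by M, and separating the two requires a marker for each. Treat the preparation as mixed, and include SCA1-positive selection in any sort. On day 5, stain for GPM6A (M) and SCA1 (F), count each against all nuclei, and report both fractions beside fibronectin output.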